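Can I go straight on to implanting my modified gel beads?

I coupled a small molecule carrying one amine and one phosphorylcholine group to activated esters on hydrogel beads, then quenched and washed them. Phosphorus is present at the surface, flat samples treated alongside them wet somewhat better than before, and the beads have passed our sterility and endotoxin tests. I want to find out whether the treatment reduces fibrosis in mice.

Go ahead and implant treated and untreated beads, then compare capsule frequency, thickness and collagen per area. Better wetting becomes a warning when zwitterionic chains are grown from a gel without restraint, since a micrometre layer can wet perfectly yet roughen the surface and worsen fibrosis. That calls for sacrificial initiator to keep the chains near ten units. You attached single molecules with no polymerization, so there are no chains to overgrow. Read the improved wetting as an ordinary result of changed surface chemistry, and let the histology answer your question.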